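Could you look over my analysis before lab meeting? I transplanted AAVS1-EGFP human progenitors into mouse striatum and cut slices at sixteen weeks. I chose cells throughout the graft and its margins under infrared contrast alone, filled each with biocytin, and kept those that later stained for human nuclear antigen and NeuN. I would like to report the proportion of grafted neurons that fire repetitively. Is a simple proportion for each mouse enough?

Yes, it is. Such a proportion can mislead when green fluorescence decides which cells get patched, because EGFP can switch off during neuronal differentiation and may hide the more mature cells. You chose cells under infrared contrast and established their origin by staining, so a neuron's EGFP level had no bearing on its inclusion.

For each mouse, divide the repetitively firing human neurons by all the human neurons that met your recording criteria. Plot those values, and report their mean and confidence interval with the mouse as the unit of replication.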